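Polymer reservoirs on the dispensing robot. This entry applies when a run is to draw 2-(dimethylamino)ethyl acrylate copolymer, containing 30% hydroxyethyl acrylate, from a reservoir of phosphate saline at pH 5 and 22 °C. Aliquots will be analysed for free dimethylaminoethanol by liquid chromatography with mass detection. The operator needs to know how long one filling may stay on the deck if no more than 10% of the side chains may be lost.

A quick estimate scaled from pH 7.4 could leave the reservoir in service at least ten times too long. Base catalysis predicts a 250-fold slowdown at pH 5, but this polymer gets only about tenfold, for reasons that remain unsettled. The choice of detector does not alter that.

1. Prepare a trial filling in the real buffer and keep it at deck temperature. Measuring at the storage pH matters more than any refinement of the fit.

2. Sample immediately, several times on the first day, and daily for a week. Hydrolysis starts fast and then slows, so a single late sample would understate early loss.

3. Analyse each aliquot promptly against standards in the same buffer, because hydrolysis continues in waiting vials. Divide the moles of free dimethylaminoethanol by the moles of amine side chains originally present to obtain x.

4. Plot −ln(1 − x) against time, and fit slopes k1 and k2 on either side of a breakpoint t1 near one day. Separate slopes keep the slow phase from concealing the fast one.

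5. Express the allowance L on the same scale, as B = −ln(1 − L). A 10% allowance gives 0.105.

6. Take B/k1 as the limit, which is conservative because it assumes the opening rate persists. If you need longer and B exceeds k1·t1, use t1 + (B − k1·t1)/k2 to credit the later slowing.

7. Hold a new filling for that period, measuring pH and x at both ends. If the pH shifts, strengthen the buffer and repeat, since the rates apply only at the intended pH.

8. Compare the loss with the allowance, using replicates and standards to establish the assay's error. If loss is below 10% by more than that error, enter the period in the robot's schedule. If it is not, schedule earlier refills.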